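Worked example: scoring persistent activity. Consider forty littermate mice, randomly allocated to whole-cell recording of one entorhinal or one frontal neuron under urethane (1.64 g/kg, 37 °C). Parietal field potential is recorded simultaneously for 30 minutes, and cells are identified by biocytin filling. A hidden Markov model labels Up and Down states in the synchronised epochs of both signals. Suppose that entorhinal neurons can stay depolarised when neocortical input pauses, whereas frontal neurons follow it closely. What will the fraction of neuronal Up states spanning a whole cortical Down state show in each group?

The score counts occasions when a neuron remains depolarised while the parietal field enters a Down state and returns to Up. A cell that simply follows cortex ends its Up state at about the same time as the field. A modest lag produces partial overlap, but it would have to approach the length of a Down state, typically hundreds of milliseconds or more, to bridge one. Without persistence, both groups should therefore score near zero.

False events could arise if the model labels a brief field dip as Down, or if a Down state is local to parietal cortex. However, slow oscillations under urethane are large and widely coherent, and analysis is restricted to synchronised epochs. Such events should add only a small background.

Anaesthetic state also varies between mice, and shorter Down states are easier to span. To create or erase the regional difference, that variation would have to be large and consistently aligned with recording site. Random allocation at a common dose and temperature makes this unlikely, and the simultaneous field recording allows Down state durations to be compared directly. It should mainly add scatter.

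The entorhinal group should thus show a clearly higher fraction of Up states spanning a whole cortical Down state, with some lasting across two or more cortical cycles. These may be a minority of its Up states, and their frequency may vary with the layer and cell type identified by biocytin. The frontal fraction should lie close to zero.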